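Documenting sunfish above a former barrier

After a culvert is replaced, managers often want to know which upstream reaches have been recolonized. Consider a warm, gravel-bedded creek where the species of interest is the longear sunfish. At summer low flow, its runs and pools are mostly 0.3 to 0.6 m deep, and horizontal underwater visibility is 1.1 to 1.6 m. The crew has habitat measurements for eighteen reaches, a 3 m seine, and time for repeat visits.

Make snorkeling the default wherever visibility exceeds 1 m and the fish can be recognized in open water. Netting seems safer in slightly cloudy water, but reduced clarity lowers seine detection as well. Greater depth improves snorkel detection until about 0.4 m and does nothing for the seine. For open-water minnows and bass, snorkeling often doubles or triples detections.

Extending that expectation to sunfish is an extrapolation, and it may fail for fish that stay in cover. Check it at several reaches by snorkeling first and seining afterward.

Lay out reaches of 100 to 200 m. In good light, one or two observers, depending on width, work upstream in lanes at roughly 2 m per minute. They walk and scan any stretch too shallow for a mask. Survey at least twice, noting clarity, depth, velocity and temperature.

Estimate each method's per-visit detection, p, with an occupancy model. The probability of overlooking a recolonized reach in k independent visits is (1 − p)^k. Add visits wherever that risk remains unacceptable.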